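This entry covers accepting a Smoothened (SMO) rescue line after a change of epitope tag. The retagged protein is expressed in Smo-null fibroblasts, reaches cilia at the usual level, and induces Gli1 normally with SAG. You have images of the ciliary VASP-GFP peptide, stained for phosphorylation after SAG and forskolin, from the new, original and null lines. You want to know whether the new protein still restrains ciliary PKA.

1. Start with the usual comparison of background-corrected phospho-VASP/GFP across lines, using replicate means. The ratio allows for differences in peptide abundance.
2. Consult the separate Gli1 measurement, because transcriptionally inactive SMO can still suppress the reporter. W622A/R632A/R633A does so, whereas A635S, designed as a PKA substrate, suppresses less. Your construct induces Gli1, so this concern does not apply.
3. Accept the line if it matches the original rescue. Results vary across labs, so verify that both fall below your null.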